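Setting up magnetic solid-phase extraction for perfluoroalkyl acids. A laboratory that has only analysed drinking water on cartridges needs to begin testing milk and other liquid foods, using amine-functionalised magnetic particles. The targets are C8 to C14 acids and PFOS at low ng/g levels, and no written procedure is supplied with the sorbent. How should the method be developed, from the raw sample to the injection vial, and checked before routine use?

Remove the protein and fat first, bind the analytes from mildly acidic water, and elute with organic solvent. Optimise these starting conditions in spiked water, then milk.

1. Add labelled standards to 2 g of sample in polypropylene and equilibrate for 30 minutes.
2. Shake with 6 mL of acetonitrile containing 1% formic acid and centrifuge. Freeze out the fat at -20 °C.
3. Concentrate the supernatant to about 2 mL, dilute to 20 mL with water and adjust to pH 4 to 6 to keep the amines charged.
4. Mix for 10 to 15 minutes with 20 mg of particles, prewashed with eluent, methanol and water.
5. Collect magnetically and wash with 2 mL of water. Do not copy the organic wash used on WAX cartridges, since acetone or acetonitrile alone can elute these analytes from primary-secondary amine (PSA) coatings.
6. Elute twice with 2 mL of 1% ammonium hydroxide in methanol, rinsing the walls, where long chains adsorb. For PSA, also try 30 seconds of sonication in 2 mL of acetone. Other amine coatings may behave differently.
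7. Concentrate at 40 °C, make up to 0.5 mL in 80% methanol and centrifuge out stray particles.

Vary pH, sorbent mass and eluent, analysing every fraction to locate losses. For these trials, add labelled standards after elution so they cannot mask losses. Validate each food type with blanks and five replicates at three levels, repeated on another day, aiming for 70 to 120% recovery and RSDs within 20%. Establish quantification limits and matrix effects, and check that bile acids are resolved from PFOS. If recovery remains poor, use WAX cartridges.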